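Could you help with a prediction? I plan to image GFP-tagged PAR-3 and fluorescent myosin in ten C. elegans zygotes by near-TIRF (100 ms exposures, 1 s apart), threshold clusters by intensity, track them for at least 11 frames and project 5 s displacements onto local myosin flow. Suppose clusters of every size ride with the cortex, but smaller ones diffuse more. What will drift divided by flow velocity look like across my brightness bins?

Each cluster's displacement is the cortical flow plus a random diffusive step. Projected onto the flow with its sign retained, the random part averages to zero. At a rough flow speed of 0.1 µm/s, five seconds gives 0.5 µm of drift. Illustrative diffusion coefficients of 0.002 and 0.02 µm²/s add spreads of about 0.14 and 0.45 µm around that same mean.

The first losses occur at detection and track selection. Dim, mobile species can blur or fall below threshold, while others detach, bleach or merge before reaching 11 frames. The survivors are therefore disproportionately bright and stable. To distort the ratio, however, the missing particles would need a different mean drift. Here every size rides with the cortex, so losing them changes the counts and the size range covered. Bleaching or merging can also move a cluster between bins, but this only exchanges particles with the same expected drift.

Linking is the next place where motion could be lost. A tight search radius preferentially discards long downstream steps, and links to the wrong neighbour can dilute the drift. This becomes important when steps approach the search radius or the spacing between clusters. With roughly 0.1 µm of flow and up to 0.2 µm of diffusion per axis per frame, a radius near 0.7 µm retains almost all steps. Any shortfall should be modest and confined to dim clusters in crowded regions.

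The expected plot is therefore flat, with drift divided by flow velocity close to 1 in every brightness bin and wider scatter in the dimmer bins. The ratio is best calculated as mean signed drift over mean local myosin speed, which avoids dividing by near-zero speeds. It will describe the clusters that can be tracked for about ten seconds, without measuring the coupling of undetected monomers.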